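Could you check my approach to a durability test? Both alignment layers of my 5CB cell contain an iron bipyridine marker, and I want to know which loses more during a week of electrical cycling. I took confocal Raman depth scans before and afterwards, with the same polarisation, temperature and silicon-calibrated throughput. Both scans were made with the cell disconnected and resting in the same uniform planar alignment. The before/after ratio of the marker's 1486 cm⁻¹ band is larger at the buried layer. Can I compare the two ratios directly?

Yes, you can. Depth comparisons of raw ratios go wrong when the liquid crystal is switched between the two measurements. Its refractive index then differs, and the focus and collected signal change by a depth-dependent amount. That situation calls for normalising to a polarisation-insensitive band of the liquid crystal.

Your two scans were both taken at rest in the same alignment, so the light crossed the same optical structure each time. The buried layer may give a weaker signal, but that fixed loss appears in both numerator and denominator and cancels. The cycling in between does not require an extra correction.

Locate each layer by its marker maximum in the depth scan, subtract the baseline and integrate the band. Calculate the fraction of signal lost as 1 − I_after/I_before for each layer. Repeat this at several lateral positions for an uncertainty, keeping the laser power low enough to avoid bleaching. If the difference exceeds that scatter, report greater marker loss from the buried layer.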